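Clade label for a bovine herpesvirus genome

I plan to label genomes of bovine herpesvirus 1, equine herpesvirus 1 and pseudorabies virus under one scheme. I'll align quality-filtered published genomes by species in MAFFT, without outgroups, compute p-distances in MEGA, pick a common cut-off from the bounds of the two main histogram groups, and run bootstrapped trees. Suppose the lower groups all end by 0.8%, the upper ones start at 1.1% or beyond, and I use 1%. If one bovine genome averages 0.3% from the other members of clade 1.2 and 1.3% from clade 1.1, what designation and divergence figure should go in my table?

A p-distance responds only to mismatches in the aligned columns, so it is worth asking what besides ancestry could produce your numbers. These genomes are GC-rich and contain repeats that assemble and align poorly, which can add false differences. However, the one-percentage-point contrast between 0.3% and 1.3% represents roughly 1,300 sites in a genome of about 135 kb. Errors peculiar to this genome would raise its distance to both clades, and its closeness to 1.2 leaves little room for them. Gap handling could shift the decimal, but is very unlikely to reverse the assignment.

A cut-off chosen by eye could also impose a division that isn't there. Without distinct clades, though, you would expect a single group or a continuum of distances. You instead have an empty interval from 0.8% to 1.1%, and every threshold within it sorts the pairs identically. Your choice would have to move outside that interval to matter, so optimizing it would change nothing.

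Recombination could hide mixed ancestry within a genome-wide average. A substantial mosaic would move away from 1.2 and towards 1.1, with an even mixture lying roughly 0.7–0.8% from each. Yours sits well within the lower group for one clade and within the upper group for the other. A short imported tract remains possible, but would not change the whole-genome label.

Enter the genome as bovine herpesvirus 1, clade 1.2 (BoHV-1.2), with 1.3% mean divergence from clade 1.1. If you have a within-clade column, put 0.3% there as its mean distance to the other 1.2 members. State in the legend that these are uncorrected p-distances for this genome, give the gap treatment, and list 1% separately as the classification threshold. I would expect the bootstrapped tree to place it with 1.2 as well.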